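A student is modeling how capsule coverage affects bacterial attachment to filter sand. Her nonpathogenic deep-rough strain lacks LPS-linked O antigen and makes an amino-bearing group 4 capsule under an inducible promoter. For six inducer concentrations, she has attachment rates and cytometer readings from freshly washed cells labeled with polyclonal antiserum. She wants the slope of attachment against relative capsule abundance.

The slope is meaningful only if fluorescence tracks capsule. Write the mean reading as F = B + kCre, where B is background, k is a detection constant, C is original capsule, r is the share surviving handling, and e is relative antibody binding.

It follows that F − B measures relative C only when r × e is steady. With live cells, e equals one, but r may be small and differ between tubes. That adds error to the predictor, which tends to flatten the slope. Replication cannot replace lost polymer.

Fixation helps whenever the gain in r outweighs any drop in e. The amino groups that raise concern about epitope damage probably also allow cross-linking to nearby chains and proteins, and polyclonal binding can remain strong.

She should therefore repeat the cytometry, taking unwashed, gently pelleted cells into PBS with 0.5% formalin at 2 × 10^7 cells/mL. After overnight agitation at room temperature, she can wash, stain, subtract secondary-only fluorescence and fit the slope.

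This mechanism is inferred from one polymer and supplies no correction for her old readings. Paired live and fixed samples, including polymer-negative and preimmune controls, will show whether it helps.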